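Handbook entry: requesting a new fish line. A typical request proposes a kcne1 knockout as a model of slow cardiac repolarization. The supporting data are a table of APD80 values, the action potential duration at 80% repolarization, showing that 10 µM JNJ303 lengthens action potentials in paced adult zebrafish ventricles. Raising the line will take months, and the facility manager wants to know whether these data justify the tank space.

1. Do not approve on this table alone. JNJ303 barely blocks zebrafish Kv7.1/KCNE1, so its prolongation is probably off-target and implicates neither IKs nor KCNE1.

2. Request APD80 − APD25 for each heart, with time-matched controls, because IKs block should lengthen this late interval.

3. Request a repeat during stable IKr block with 10 µM E4031, because an IKs effect should grow. JNJ303 detectably meets neither expectation, although small effects could be missed.

4. Reconsider with chromanol 293B data, since it blocks the fish channel. Require separate evidence for KCNE1, which native channels may largely lack.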